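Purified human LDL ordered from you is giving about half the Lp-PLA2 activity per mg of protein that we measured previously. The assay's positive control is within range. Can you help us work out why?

The likeliest cause is lot variation, if this is a new lot, since Lp-PLA2 content differs considerably between donors and preparations. Your control makes a general assay fault unlikely.

1. Assay old and new LDL together, if any remains, at two or three dilutions. Activity that recovers on dilution suggests buffer interference or a nonlinear assay.
2. Remeasure protein in both by one method, ideally SDS-modified Lowry. If activity per apoB agrees, the protein value explains the gap.
3. Check age and storage, especially if the lot is unchanged. Oxidation lowers activity and freezing aggregates LDL, so keep it dark at 4°C.

Please send us both lot numbers, storage details and your results so we can investigate. If the lot is low, test a sample of another before reordering.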